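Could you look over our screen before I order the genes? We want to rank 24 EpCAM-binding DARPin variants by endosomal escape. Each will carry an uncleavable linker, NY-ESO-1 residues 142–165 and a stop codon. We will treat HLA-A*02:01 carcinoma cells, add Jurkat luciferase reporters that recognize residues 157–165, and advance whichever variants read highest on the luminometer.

Move the stop codon before ordering. Your fusions end at the epitope's C-terminal anchor, so they can load surface HLA directly, and the brightest wells might involve no escape at all. A native tail makes the signal depend on cleavage in the cytosol.

1. Keep the upstream flank and pilot one variant ending at 172, 178 or 180. Expect the longer two to do best. Tails under seven residues block outside loading but may never be processed. These lengths come from another epitope and carrier, hence the pilot.
2. Treat cells with 0.2–1 µM fusion for 3 hours at 4 °C or 18 hours at 37 °C, then wash and add reporters. Take the strongest construct that signals only after warm treatment.
3. Require background from an escape-deficient variant and from EpCAM-negative, HLA-matched cells, plus a large drop with TAP knockout.
4. Using interferon-gamma from primary T cells, confirm that proteasome, ERAP1 and ER-to-Golgi inhibitors each nearly eliminate activation but spare responses to pulsed minimal peptide.

Then build all 24 with that tail.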